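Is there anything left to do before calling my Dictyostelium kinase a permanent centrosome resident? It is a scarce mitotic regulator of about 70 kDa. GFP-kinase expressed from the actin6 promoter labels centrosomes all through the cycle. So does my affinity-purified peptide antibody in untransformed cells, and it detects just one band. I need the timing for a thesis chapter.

Yes, film a knock-in. Overexpression can make a short visit look permanent, and your band could conceal a permanent centrosomal protein near 70 kDa. Both errors look alike, so neither result confirms the other. Evidence for such cross-reaction is thin, so test it on null or depleted cells.

Flank codon-optimized mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Give the fusion no promoter. Linearize, transform and confirm by genomic PCR. If it is dim, use tandem mNeonGreen with differently coded copies, and keep expression native.

Check growth, development and mitotic duration against the parent. Coexpress red tubulin, leave cells overnight in low-fluorescence medium, and refresh it with 2 mg/mL ascorbic acid. Take about ten spinning-disk slices, 0.3 µm apart, every 15 seconds.

Time events from interphase microtubule breakdown. Report early ones as t/A and late ones as (t−A)/(C−A), where A is anaphase onset and C is cytokinesis. Wherever you see no signal, write "not detectable."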